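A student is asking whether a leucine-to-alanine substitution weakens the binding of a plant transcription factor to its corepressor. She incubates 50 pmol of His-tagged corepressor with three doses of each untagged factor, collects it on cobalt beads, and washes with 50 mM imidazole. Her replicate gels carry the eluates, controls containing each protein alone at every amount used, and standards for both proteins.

**1. Why might factor per recovered corepressor be a misleading score?**

Imidazole removes some tagged protein, and a binding partner can reduce that loss. If wild type keeps more corepressor on the beads, both its bands grow, and division cancels part of its advantage. Hypothetically, a mutant yielding one fifth as much factor and half as much corepressor would score 40% rather than 20%.

**2. What should she calculate?**

With corepressor input and handling fixed, she should convert bands to pmol using the matching standards. Bound factor equals factor recovered with corepressor minus factor recovered without it. Relative binding equals bound mutant divided by bound wild type at the same dose. She should graph corepressor recovery separately and confirm this semiquantitative comparison by capturing the factor on its DNA site.

**3. When could she use the corepressor as a loading control?**

She could do so if its recovery matches the corepressor-only lane, apart from random scatter, across doses, variants and replicates. A consistent trend rules it out. Nobody knows how common such trends are, so she must look.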